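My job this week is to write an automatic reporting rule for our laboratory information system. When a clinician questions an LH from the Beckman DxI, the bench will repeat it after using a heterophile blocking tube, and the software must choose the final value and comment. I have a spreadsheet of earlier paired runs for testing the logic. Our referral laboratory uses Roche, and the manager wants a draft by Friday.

Most people would start by having the software replace the original whenever blocking changes it appreciably. On the DxI, that would release the worst errors as corrections. The tubes leave most LH results about where they were, but push a substantial minority up by anything from double to around fortyfold. A prepubertal child could acquire a pubertal result.

My rule will therefore request Roche testing of untreated serum first. If blocking is also done, it will calculate treated/untreated LH and flag changes beyond about 2.8 times our replicate coefficient of variation. Flagged pairs will be held until both portions have Roche results.

An increase seen only on the DxI will trigger a probable-artifact comment and suppress the treated value. A decrease into agreement with Roche, allowing for normal platform bias, will trigger a probable-interference comment. Any unexplained disagreement between untreated results will go to the duty biochemist, even if blocking changed nothing.

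The frequency of these jumps is poorly established, so I will count them in my spreadsheet and request several interference-free controls before activation.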